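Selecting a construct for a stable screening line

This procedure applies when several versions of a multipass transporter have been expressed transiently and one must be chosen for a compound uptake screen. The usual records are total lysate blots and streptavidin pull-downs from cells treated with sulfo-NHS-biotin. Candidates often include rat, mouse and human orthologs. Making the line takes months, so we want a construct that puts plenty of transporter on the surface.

The customary choice is the strongest pull-down band, but that rewards reactive lysines as well as delivery. Even close orthologs can label very differently, so a good candidate may look absent.

1. Model each exact construct, discounting extracellular lysines that are buried, salt-bridged or beside the bilayer, because they may react poorly.
2. Accept the pull-downs only if exposed lysines are preserved among candidates and each ortholog's known surface version labels well above its ER-retained version. One species cannot validate another.
3. Otherwise, collect confocal images of mCherry-tagged candidates and controls with EGFP-CAAX. Blind selection and constant settings limit bias.
4. Score the fraction of above-threshold EGFP intensity lying in pixels where mCherry also exceeds threshold. This per-cell score needs no lysines.
5. Shortlist by means from independent transfections. Treat close scores as ties, because fine ranking is unproven.
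6. Blot isolated plasma membranes, normalized to Na/K-ATPase. Include retained protein and an ER marker, because organelles contaminate these fractions.
7. Test uptake before committing, since delivery does not guarantee activity.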